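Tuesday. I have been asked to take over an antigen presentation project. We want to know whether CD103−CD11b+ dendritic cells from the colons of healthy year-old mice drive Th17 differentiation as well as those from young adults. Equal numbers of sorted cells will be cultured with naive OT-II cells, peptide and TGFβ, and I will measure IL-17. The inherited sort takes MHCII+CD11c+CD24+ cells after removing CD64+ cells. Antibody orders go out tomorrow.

I should order both CD14 and CD26 and plate only the CD26+ populations. Equal numbers from the inherited gate need not mean equal numbers of dendritic cells (DCs). Around 30% of that gate is CD14+, and some of those cells are macrophages with no CD64, F4/80, CD88 or CX3CR1. They induce Th17 cells poorly, so if older mice yielded more of them, I might wrongly blame aging DCs.

Could I just remove everything CD14+? No, because the rest of that fraction consists of DCs with the very activity I am measuring.

So I will exclude Ly6C, CD64 and CD88, gate CD11c+CD24+ and then CD103−CD11b+, and plot CD14 against CD26. Alongside staining controls, CD103+ DCs will mark CD14−CD26+ and ordinary macrophages will mark CD14+CD26−. CD14−CD26+ and CD14+CD26+ DCs get their own wells, while CD14+CD26− macrophages become a comparison culture. Colon regions must match between ages.

Only one laboratory's data support this scheme, so I will confirm at both ages that the macrophages are vacuolated and outdo the DCs at eating zymosan.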